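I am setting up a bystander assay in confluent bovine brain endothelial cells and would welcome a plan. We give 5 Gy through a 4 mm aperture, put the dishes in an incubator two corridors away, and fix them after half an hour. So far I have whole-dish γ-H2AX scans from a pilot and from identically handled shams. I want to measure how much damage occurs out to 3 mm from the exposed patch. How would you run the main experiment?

The most valuable change is to drop the corridor trip. Although mixing sounds as if it should spread damage, it can reduce it at the distances you care about. Cells apparently pass on and renew the signal through hemichannels and gap junctions, and motion probably dilutes the released messengers that keep this going. Your shams cannot compensate, since radiation started no relay in them.

1. Arrange warming at the irradiator and add any drugs in advance. From exposure until fixation, neither move the dishes nor replace their medium.

2. If some must be carried, include undisturbed dishes fixed after the same interval, and give each group its own shams. Meanwhile, describe your pilot as a probable underestimate.

3. Expose radiosensitive film underneath each dish and define the edge at two thirds of its maximum intensity. Make sure cells do not respond to a dose at the film's detection limit.

4. Group nuclei by distance, work out 100 × positive nuclei / total nuclei, and take away the sham percentage. Plan for scores of around five to ten percent, and validate your scans with high-magnification foci measurements.

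5. Choose a band now, such as 1.5–3 mm, and calculate undisturbed excess minus carried excess there. That is your handling bias. Normalise to the edge to compare shapes, but report absolute percentages too.

6. Vary the dose and the fixation time. Allow for a peak several hours after exposure, and do not assume that more dose brings more bystander damage.

7. Probe the relay with hemichannel or purinergic blockers. These reach the exposed patch as well, so also electroporate impermeant calcium, IP3 or reactive oxygen inhibitors into a zone outside it, with vehicle controls.

There is little evidence yet on movement, particularly at later times, and dilution remains an inference. Let your own comparison establish the size of the loss.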